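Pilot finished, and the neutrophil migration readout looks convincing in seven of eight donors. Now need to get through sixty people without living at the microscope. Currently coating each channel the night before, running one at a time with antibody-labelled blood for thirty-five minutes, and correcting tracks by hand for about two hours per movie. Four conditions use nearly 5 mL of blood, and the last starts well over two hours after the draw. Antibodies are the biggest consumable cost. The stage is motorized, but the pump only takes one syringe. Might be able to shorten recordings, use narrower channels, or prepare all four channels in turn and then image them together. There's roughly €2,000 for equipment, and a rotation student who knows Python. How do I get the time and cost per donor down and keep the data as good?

I'd run all four channels together and automate the tracking.

1. Buy a four-syringe pump, used if necessary, and image positions every 20 to 30 seconds with blood flowing throughout. This equalises blood age. Don't prepare channels in turn to image later, since neutrophils around thrombi slow and lose direction when blood is stopped or rinsed out. The fallback is filming each during its own perfusion, with condition order rotated.
2. Have the student build a Cellpose and trackpy pipeline, validated against your corrected tracks, then spot-check blind.
3. Truncate pilot movies to 15 or 20 minutes, and shorten recordings if the effect holds.
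4. Titrate antibodies down, or try 1 µM DiOC6 and 2 µg/mL Hoechst directly in the blood.
5. Coat in batches once you've checked storage life.

Try narrower channels only if cost still bites, as they clog more easily and need flow recalculating to preserve shear. Compare old and new protocols in about five donors, then freeze the method.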